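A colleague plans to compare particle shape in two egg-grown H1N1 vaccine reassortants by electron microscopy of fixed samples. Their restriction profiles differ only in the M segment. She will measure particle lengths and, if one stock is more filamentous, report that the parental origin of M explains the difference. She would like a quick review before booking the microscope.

The imaging is fine, but the profiles cannot show that M is the only difference. Nearly all such reassortants carry amino acid changes, and sequencing occasionally finds both parents' versions of a segment that digests assigned to one. Either could affect shape.

She should sequence all eight segments of the imaged passages alongside her parental stocks, checking for substitutions and double peaks. She should then image sequence-verified clones, including independently derived ones. If shape follows M and no shared mutation explains it, she can credit M. Otherwise she should report only a difference between stocks.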